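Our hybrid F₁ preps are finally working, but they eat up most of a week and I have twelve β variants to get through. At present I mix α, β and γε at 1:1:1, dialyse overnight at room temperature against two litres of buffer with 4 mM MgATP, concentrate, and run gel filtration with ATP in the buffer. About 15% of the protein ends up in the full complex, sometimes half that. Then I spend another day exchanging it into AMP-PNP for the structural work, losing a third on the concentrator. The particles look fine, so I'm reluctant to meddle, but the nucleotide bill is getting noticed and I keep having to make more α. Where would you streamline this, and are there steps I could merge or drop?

I'd drop the final exchange first. Keep ATP for assembly, run gel filtration without nucleotide, and collect into magnesium and AMP-PNP, about 1 mM final. If the complex needs nucleotide throughout, keep your column buffer and use a spin desalting column afterwards. Either route can leave tightly bound ATP or ADP. Assembling directly in AMP-PNP can leave the ring one αβ pair short. Your hybrid may differ, so check the mass against an ATP control before adopting that shortcut.

Next, try mixing concentrated subunits directly with 4 mM MgATP, incubating overnight and loading straight onto the column. If dialysis removes something necessary, such as urea, two 250 mL baths still save three quarters of that ATP.

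The complex needs 3:3:1, so your mix oversupplies γε. Try about 3:3.5:1.2 by moles, keeping precious α limiting.

Split one prep to compare complex recovered per milligram of α and particle quality, then run the variants in batches of four.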